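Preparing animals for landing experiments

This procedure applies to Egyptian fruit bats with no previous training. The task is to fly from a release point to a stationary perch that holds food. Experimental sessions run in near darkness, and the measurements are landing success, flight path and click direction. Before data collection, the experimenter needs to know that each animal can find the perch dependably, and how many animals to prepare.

Teach the task with the lights on, then transfer it to darkness. Using test lighting from the outset seems natural for a nocturnal echolocator, but expect few or no bats to qualify that way within about 100 trials each. They probably learn the room through vision, which reaches farther than sonar.

1. Set about 28 lx, fix the perch and mark its position exactly. In dim light, a 15 cm displacement can make about half of attempts fail.
2. Let bats explore until they discover the reward. Spread inaccessible food elsewhere so that odor does not identify the perch.
3. Still in the light, vary release points so that no single route suffices. Allow three minutes of rest after landings. Require 80% success on two consecutive days from each bat.
4. Dim to the test level, preserving the layout they have memorized. Retrain to the same criterion, however long each individual needs, and test only those that pass.
5. Accept landings that follow repeated approaches, and log direct ones separately. Trained bats circle more in dim light while succeeding about four times in five, so demanding a first-pass landing could exclude them.
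6. If a bat stalls, try more lit practice or gradual dimming, though both remedies are untested. Quick transfer is known only after substantial extra lit experience, so allow spare time. Change the lighting before recruiting more animals, who would face the same obstacle.
7. To check for reliance on memory, displace the perch on at most one mid-session trial daily. Flights or clicks aimed at the old spot suggest remembered position.

The evidence comes from few animals in one room, and longer dim training or stepwise shaping might work, so keep individual learning curves. Do not assume this applies to less visual species. Lit training is unsuitable for studying learning without vision, and even 0.76 lx may permit some sight.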